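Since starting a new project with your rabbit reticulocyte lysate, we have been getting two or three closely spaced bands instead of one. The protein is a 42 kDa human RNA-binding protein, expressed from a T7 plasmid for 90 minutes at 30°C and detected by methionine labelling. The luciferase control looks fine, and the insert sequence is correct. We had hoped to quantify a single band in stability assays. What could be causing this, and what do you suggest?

The most likely cause is initiation at downstream AUG codons, which is common in reticulocyte lysate and gives slightly shorter products. We suggest checking these possibilities in order:

1. Look for in-frame methionines within roughly the first 50 codons. If they fit the band spacing, give the intended start a strong Kozak context, or change the internal methionines to leucine.
2. Test for phosphorylation, which is common among RNA-binding proteins and can occur in the lysate. Treat 2 µl of product with lambda phosphatase and manganese for 30 minutes at 30°C. If the bands collapse into one, quantify them together.
3. Check for stalled products or proteolysis by comparing 30, 60 and 90 minute reactions. Shorten the incubation if lower bands accumulate late. Treatment with RNase A before loading removes any attached tRNA.

Include a no-DNA reaction on the same gel, because the lysate can give a labelled background band near 42 kDa. If the pattern persists, try wheat germ extract, or purify through an N-terminal tag to exclude internally initiated products.

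You may not need a single band for your stability assays. Run a pilot time course, stopping translation with 100 µg/ml cycloheximide, and sum the bands if they decay together. If shorter products decay differently, resolve them on a longer gel and quantify the full-length form alone, since they may lack an N-terminal degron.

If you use mitotic egg extract and a phosphorylated upper band persists, phosphates added in the lysate may be helping the protein reach a protected form. To check, compare untreated product with a portion treated with alkaline phosphatase beads, removing the beads before the assay.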